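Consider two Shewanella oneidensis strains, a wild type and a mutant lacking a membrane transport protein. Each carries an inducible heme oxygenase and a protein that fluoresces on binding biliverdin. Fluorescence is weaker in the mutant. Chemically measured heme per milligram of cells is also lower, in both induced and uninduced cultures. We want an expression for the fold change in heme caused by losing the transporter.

Let M and W be mutant and wild-type heme without the sensor. Carrying a heme-consuming construct multiplies these by unknown factors a and b. Even perfect chemistry therefore gives

R_sensor = (M/W) × (a/b).

Because promoters leak, withholding inducer need not make a/b equal one. Whenever a/b is below W/M, a true increase appears as a deficit.

To isolate M/W, chemically assay matched, sensor-free cultures, giving R_free. This is the deletion's effect. It follows that

log(a/b) = log(R_sensor) − log(R_free).

Estimate this difference from biological replicates. A confidence interval excluding zero indicates that the construct changes the comparison.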